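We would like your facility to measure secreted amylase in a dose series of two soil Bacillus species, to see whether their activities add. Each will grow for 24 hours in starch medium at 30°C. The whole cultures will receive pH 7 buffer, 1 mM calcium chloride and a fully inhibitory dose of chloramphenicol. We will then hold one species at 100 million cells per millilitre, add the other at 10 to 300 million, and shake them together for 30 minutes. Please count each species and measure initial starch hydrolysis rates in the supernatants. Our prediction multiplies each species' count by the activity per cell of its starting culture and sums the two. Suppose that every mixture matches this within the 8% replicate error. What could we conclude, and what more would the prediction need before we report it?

It is tempting to say that the species do not interact, so let's consider what could have changed during mixing. We are combining whole cultures, each carrying the amylase it accumulated over 24 hours alone. Chloramphenicol prevents further synthesis, so neither species can respond by making more or less enzyme. The cell counts essentially tell us how much of each culture we added.

Could activity per cell shift with density and undermine our prediction? That would matter in growing cocultures, but here it is inherited from the starting cultures, and dilution reduces cells and enzyme together. We therefore don't need separate cultures grown at every density.

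Could mixing change the chemistry? We have fixed pH and supplied calcium, and initial rates limit complications from substrate depletion. Proteolysis, inhibitors, release of enzyme by lysis or cooperation between amylases could still occur, so the test can fail. However, those effects, or a saturated assay, should pull us away from the prediction, and cancellation across the whole dose series would be a considerable coincidence.

Could we miss an effect on the minority partner? Yes, at the low end. With equal activities per cell, the smallest addition supplies 10/(100 + 10), or about 9% of the total, which is close to our 8% error. At the top it supplies 300/(100 + 300), or 75%. Our strongest evidence will come from mixtures in which both contribute substantially.

We can report the prediction as it stands, with no further term or experiment. The conclusion is that the amylase activities already present add, within the 8% replicate error, over these doses after 30 minutes with protein synthesis blocked. We can be quite confident of that, provided we don't extend it to whether the species alter each other's amylase production when growing together.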